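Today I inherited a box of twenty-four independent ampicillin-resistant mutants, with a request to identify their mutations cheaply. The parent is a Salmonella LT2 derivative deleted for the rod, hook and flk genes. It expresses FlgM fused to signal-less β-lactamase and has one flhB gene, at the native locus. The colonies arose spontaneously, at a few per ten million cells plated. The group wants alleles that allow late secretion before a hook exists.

A hasty verdict that half this box is Sec artifacts would send me to the wrong gene. That expectation belongs to selections in which a second flhB copy hides the common recessive mutants. The yield then drops a hundredfold or more, and rare secY (prl) alleles and partly defective FliP, FliQ or FliR pores make up much of what remains.

This parent has just one flhB, so nothing hides the common class. The frequency agrees, being far above the roughly one per billion I would expect from those rare routes. They can still arise, but they should be too small a share to justify building export-deficient derivatives of every isolate.

I will take the ordinary route. I will streak each mutant to single colonies, confirm resistance beside the parent, and amplify and Sanger-sequence flhB, looking especially at the part encoding the cytoplasmic domain. Then I will transduce each distinct allele into the clean parent to confirm that it confers resistance. Any isolate with normal flhB can be mapped afterward.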